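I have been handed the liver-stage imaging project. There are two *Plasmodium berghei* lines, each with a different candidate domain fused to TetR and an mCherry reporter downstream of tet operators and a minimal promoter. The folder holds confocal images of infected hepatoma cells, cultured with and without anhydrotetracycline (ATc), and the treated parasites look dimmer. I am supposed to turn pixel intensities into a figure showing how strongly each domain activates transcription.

My first thought is to subtract treated from untreated intensity. But ATc pulls TetR off the operators along with its passenger, and TetR can drive a reporter unaided in *P. berghei*. Nearly all the dimming could have nothing to do with either domain. Imaging more parasites would only make the wrong number more precise.

So the job needs a line that isn't in this folder, and this is my order of work.

1. I will make a TetR-only line with the same locus, promoters and reporter. Every construct must be a single integrated copy, since variable episome numbers would alter brightness.
2. I will add wild type for autofluorescence, a fusion line without operators to check that the signal depends on them, and constitutive mCherry for scale.
3. I will confirm that the TetR proteins are present at similar levels, probably by immunostaining.
4. I will image all lines with and without ATc at the same developmental stage, using fixed, unsaturated settings. I will outline parasites with an independent marker so that dim ones are counted.
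5. From untreated mean intensities, I will compute fold activation as (fusion − wild type) / (TetR-only − wild type). If TetR-only barely clears wild type, I will use fusion minus TetR-only. I will test each fusion against TetR-only with independent infections as the replicates.
6. I will plot the ATc response in its own panel, as a description of the switch.

Only a significant excess over TetR-only earns the word "active". A tie means no detectable contribution from the domain.

The baseline is known from one reporter design in blood stages, and its mechanism is unexplained. It could be negligible in liver stages, which the new line will tell me. Until then, my legend can say only that expression is ATc-repressible and each domain's contribution is undetermined.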